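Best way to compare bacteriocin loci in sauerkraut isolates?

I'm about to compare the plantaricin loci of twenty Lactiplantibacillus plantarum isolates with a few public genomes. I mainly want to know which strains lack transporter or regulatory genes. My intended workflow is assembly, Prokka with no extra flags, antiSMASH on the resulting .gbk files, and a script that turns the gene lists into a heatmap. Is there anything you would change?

I would give antiSMASH the assemblies directly. With no extra flags, Prokka leaves out every coding sequence that overlaps a predicted RNA, including a tRNA on the reverse strand. Your heatmap would show such a gene as absent while it sits intact in the contig. I couldn't tell you how likely that is in plantaricin loci, but the rule applies whatever the species.

For each genome, including the public ones, use sequence-only FASTA:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir kraut01 kraut01.fna`

Have your script match genes by protein similarity and order, and verify each empty cell with tblastn. Prokka's locus tags can be joined on later by coordinates and strand.

You might find a recovered gene lying across a tRNA call. If that call is a chance resemblance, it may show mismatched stems and have more convincing counterparts elsewhere, but you don't have to resolve that to fill the cell. Build the heatmap from the FASTA runs, and colour any recovered gene with close homologues as present, with an asterisk for the annotation conflict.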